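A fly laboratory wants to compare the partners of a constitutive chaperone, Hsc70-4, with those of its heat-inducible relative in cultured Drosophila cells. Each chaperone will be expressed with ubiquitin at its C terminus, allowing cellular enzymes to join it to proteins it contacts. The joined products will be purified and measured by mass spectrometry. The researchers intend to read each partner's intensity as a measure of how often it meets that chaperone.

Intensity reflects the conjugates that survive until harvest. In a simple model, a conjugate forms at rate f, undergoes ordinary turnover with rate constant b, and is removed through chains on the fused ubiquitin's lysine 48 with rate constant d. Its abundance C follows

dC/dt = f − (b + d)C,

so at steady state, C = f/(b + d).

The researchers want f, but d can depend on the bait. If d greatly exceeds b, even frequent partners fall below detection, where normalization cannot restore them. A close relative with small d looks normal. Chaperones that deliver clients for degradation are the main suspects.

The solution is to eliminate d by building every bait with K48R ubiquitin. Arginine cannot anchor the chain, while the C terminus still captures partners. Then measure enrichment as mean active intensity divided by that of matched controls lacking the last two glycines.

Wild-type ubiquitin can erase nearly all human HSC70 signal while sparing HSP70, but degradation is inferred and flies may differ. Check the K48R baits for conjugate ladders and known co-chaperones.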